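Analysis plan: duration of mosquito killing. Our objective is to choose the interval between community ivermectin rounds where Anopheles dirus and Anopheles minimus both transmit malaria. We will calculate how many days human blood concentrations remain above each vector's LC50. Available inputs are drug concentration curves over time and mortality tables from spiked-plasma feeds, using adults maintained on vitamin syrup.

Mortality in these tables reflects meal composition and adult nutrition as well as dose. Plasma weakens killing of An. dirus and strengthens killing of An. minimus, so it would shorten one predicted window and lengthen the other. Extended vitamins could shorten the An. dirus window further.

We will therefore remeasure each LC50 in fresh whole blood before modeling intervals, without any common conversion factor. Supplementation will end 48 hours after emergence, with sucrose thereafter. A parallel unsupplemented group will test the tentative survival advantage and confirm that the LC50 moves little.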